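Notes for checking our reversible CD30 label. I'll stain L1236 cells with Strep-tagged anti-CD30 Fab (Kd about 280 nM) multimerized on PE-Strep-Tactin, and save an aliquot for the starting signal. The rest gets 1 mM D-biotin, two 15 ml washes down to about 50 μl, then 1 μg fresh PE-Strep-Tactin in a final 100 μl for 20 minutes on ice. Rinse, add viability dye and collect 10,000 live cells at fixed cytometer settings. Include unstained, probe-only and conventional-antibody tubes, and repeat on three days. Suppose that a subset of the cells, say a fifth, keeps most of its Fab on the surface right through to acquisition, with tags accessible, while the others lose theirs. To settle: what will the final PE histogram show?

The obvious expectation is two populations, since fresh PE-Strep-Tactin should relabel only cells that still display tagged Fab.

Leftover biotin could undo that by filling the probe's binding sites, making every cell look clean. Starting from a pellet in about 50 μl, each 15 ml wash dilutes it roughly 300-fold, so two take 1 mM to about 11 nM. That leaves roughly 0.6 pmol in the tube. One microgram of probe supplies roughly 13 to 75 pmol of sites, depending on whether the stated mass includes PE. Even if every biotin molecule binds, about 95% or more of the sites stay free. Carryover would have to be around twenty times greater or more to exhaust the probe.

The obvious reading therefore holds. About 80% of live cells, some 8,000 events, will overlie the probe-only control. About 20%, some 2,000 events, will form a distinct PE-positive peak, approaching the saved aliquot's brightness though probably somewhat dimmer. The histogram will be bimodal, correctly revealing incomplete Fab removal.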